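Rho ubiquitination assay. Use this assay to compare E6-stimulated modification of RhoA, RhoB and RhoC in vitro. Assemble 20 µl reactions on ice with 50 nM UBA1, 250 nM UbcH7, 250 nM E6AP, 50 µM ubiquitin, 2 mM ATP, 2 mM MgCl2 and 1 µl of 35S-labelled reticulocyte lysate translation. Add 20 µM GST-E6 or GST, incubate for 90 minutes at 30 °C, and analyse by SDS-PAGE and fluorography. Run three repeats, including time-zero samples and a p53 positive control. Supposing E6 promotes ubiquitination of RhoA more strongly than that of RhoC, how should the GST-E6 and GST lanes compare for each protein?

The label starts in newly translated Rho, at about 22 kDa, so fluorography follows that protein and its conjugates while ignoring ubiquitinated E6AP or GST-E6. It arrives with lysate, however, which could supply an adaptor or a partner such as RhoGDI. That matters if you want to claim direct recognition by E6-E6AP, which would need purified substrates. It doesn't undermine your comparison of E6-stimulated modification, because the same lysate is present in the GST and GST-E6 reactions, and background ligase activity will show in the GST lane.

During incubation, labelled Rho can stay unmodified, gain ubiquitin, lose it again or be degraded. The lysate contains deubiquitinases and proteasomes, but it is diluted twentyfold and faces added conjugating enzymes with 50 µM ubiquitin. Some loss is possible, though reversing the ranking would require strongly preferential removal of RhoA conjugates, which is unlikely for such similar proteins. Comparing total lane signal with time zero will reveal substantial loss.

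On the gel, conjugates spread over many positions, and the largest may stay near the well, so counting only the discrete ladder could underestimate the better substrate. Include the top of the gel, and express the remaining unmodified band relative to each protein's own input, which also cancels differences in translation yield and labelling.

For RhoA, the GST-E6 lane should show a weaker parent band than the GST lane, with a ladder beginning near 30 kDa in steps of roughly 8 kDa, probably extending into a high-molecular-weight smear. For RhoC, the two lanes should look more alike, with fainter additional conjugates and more parent band remaining. Both GST lanes should resemble time zero, perhaps with slight background modification, while p53 should be strongly modified with GST-E6. The larger difference between GST-E6 and GST for RhoA is the result you are looking for.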